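How much of something can be left after it has been genetically shut off? The antibacterial protein colicin N makes E. coli lose potassium, provided that the cells display a certain sugar. Disable a supply line for that sugar and they respond almost normally, possibly because a small remnant is enough. More generally, a sensitive test can find plenty of activity in a system that is nominally off.

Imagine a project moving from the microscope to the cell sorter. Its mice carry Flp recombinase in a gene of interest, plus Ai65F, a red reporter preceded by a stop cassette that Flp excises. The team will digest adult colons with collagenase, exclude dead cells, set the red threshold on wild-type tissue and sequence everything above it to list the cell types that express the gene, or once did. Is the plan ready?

It treats an engineered block as a perfect one. Where a block is incomplete, the true baseline lies above zero, and a detector cannot tell that baseline from signal. Here the cassette is the disabled supply line and the sorter is the sensitive test. The list could grow too long, and red cells lacking the gene's RNA could be explained away as having expressed it earlier.

Ai65F is known to be capable of making real tdTomato without Flp in vessels of the gut, bladder and trachea, though its mechanism is unknown. That evidence comes from imaging, so whether those cells cross a sorting threshold needs checking.

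Run reporter-only colons first, with matching copy number, digestion and settings, and include vascular markers. Treat red vascular cells as probable background, and exclude populations labeled in both genotypes. Sequence some unlabeled cells too, because a cross that performs well elsewhere may miss most expressing cells here.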